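The marker KIM-1 is meant to report injury to kidney cells grown on chips. To reach the outflow, however, it must be both made and shed. Some compounds kill cells without raising it, possibly by hindering shedding, and so look harmless.

Bacterial geneticists likewise use a fluorescent marker to reveal extra copies of a neighboring gene. But a duplication can leave the marker out, and then goes uncounted. Both tests miss real events that fail a second condition.

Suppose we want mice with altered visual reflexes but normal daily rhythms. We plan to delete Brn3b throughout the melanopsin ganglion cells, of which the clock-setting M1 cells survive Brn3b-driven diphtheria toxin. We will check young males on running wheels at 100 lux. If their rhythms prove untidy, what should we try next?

Expression corresponds to the injury or duplication, and death to the marker. The second condition is probably a sufficient dose of toxin. Trusting survival would clear the M1 cells wrongly and send us off adjusting cages.

In fact these survivors use the little Brn3b they have. Deletion pushes the already small cells smaller, as it does their higher-expressing relatives, and entrainment becomes less robust. So label them retrogradely from the suprachiasmatic nucleus in controls, and measure Brn3b mRNA by fluorescent in situ hybridization, checking against knockout tissue. Then compare their number and size between genotypes in matched regions. Pinning the untidy rhythms on them specifically would take a deletion restricted to that projection.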